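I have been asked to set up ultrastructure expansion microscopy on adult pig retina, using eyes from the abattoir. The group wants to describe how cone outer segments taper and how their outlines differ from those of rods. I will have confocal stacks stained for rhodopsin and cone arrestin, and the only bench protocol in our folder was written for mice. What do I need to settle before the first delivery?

Each outline I trace will come from a membrane stack that has been fixed, peeled, embedded, heated and swollen. In normal adult dogs, the mouse fixation of 15 minutes in 4% paraformaldehyde (PFA) leaves those stacks severely damaged and unevenly swollen. Fixing for 3 hours in 4% PFA plus 24 hours in 2% before dissection preserves them better. That benefit isn't established for pigs, so I need to check.

I'll fix one eyecup briefly and peel several neighboring punches. Half go straight into processing (A), and half get the long fixation (B). I'll also long-fix the remaining eyecup, then punch and peel it (C). All get identical expansion and both stains, and I'll score shape blind. Cilium widths won't do as a check, since in dogs they stay normal despite the damage.

If A is intact, I'll keep brief fixation. If only B and C are, damage arises after peeling and I'll fix long. If only C is, dissection is implicated and I'll fix long before peeling. If none is, I'll review handling. The first eye goes to this comparison.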